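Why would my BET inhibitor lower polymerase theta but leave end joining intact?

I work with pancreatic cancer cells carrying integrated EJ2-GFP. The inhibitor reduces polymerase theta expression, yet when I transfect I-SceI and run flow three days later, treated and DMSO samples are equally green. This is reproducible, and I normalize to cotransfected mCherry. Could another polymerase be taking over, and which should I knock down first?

Hold off on the knockdowns and dose some cells without I-SceI, alongside DMSO, for the same three days at the same concentration. BET inhibition can produce nuclease-independent GFP in this reporter, masking a real fall in repair, and mCherry won't correct for it. The evidence is slim, so your own control decides.

If that background increases appreciably compared with your induced signal, the result is confounded, and subtraction is only approximate. Switch to linearized, non-replicating reporters read at 24 hours, comparing mCherry-normalized cut/intact ratios between treatments. Remember that plasmids lack native chromatin. Chase compensation only once background is excluded.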